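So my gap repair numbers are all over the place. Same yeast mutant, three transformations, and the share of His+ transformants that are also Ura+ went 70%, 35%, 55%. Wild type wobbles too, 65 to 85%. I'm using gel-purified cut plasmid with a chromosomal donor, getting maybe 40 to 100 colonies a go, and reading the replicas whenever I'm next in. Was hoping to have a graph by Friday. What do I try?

Get more colonies and score them at a fixed time. With 40 to 100, sampling alone gives roughly 10 to 15 points either way, which could explain your wild type and much of the mutant spread.

Today, start three independent cultures per strain. Transform them side by side at mid-log with one batch of cut plasmid, pooling enough reactions for 200 to 300 colonies each. Include uncut plasmid and no-DNA controls. Replica plate on day three and read 24 hours later, since late growth can inflate Ura+ counts.

If the scatter persists, redigest and repurify the plasmid, because uncut carryover distorts the ratio.

That takes five days, so if Friday comes first, plot your existing transformations as individual points with confidence intervals and call the difference preliminary.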